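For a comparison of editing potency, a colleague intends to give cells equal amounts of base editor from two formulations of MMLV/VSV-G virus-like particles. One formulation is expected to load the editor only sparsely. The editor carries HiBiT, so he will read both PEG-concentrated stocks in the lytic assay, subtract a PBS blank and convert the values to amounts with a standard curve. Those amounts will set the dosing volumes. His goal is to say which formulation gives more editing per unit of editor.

The weak point is the amount assigned to the sparse formulation. Concentrated particles of this kind produce lytic signal without HiBiT, and the standard curve would convert that signal into editor that isn't there. He would then deliver less editor than intended and underrate that formulation's potency. The background is only about 1% of a tagged VSV-G reading, but its share of a faint cargo reading is unknown and could be most of it.

Before dosing, he should make both formulations with untagged editor alongside the tagged ones, about three independent preparations each, using the same PEG procedure. He should read equal volumes beside PBS across a dilution series that includes his working dilution. A p30 ELISA can check yields, but he should not rescale the background by it, since proportionality hasn't been established.

If untagged readings are negligible, his calculation stands. If they are substantial, they become the baseline, and he should calculate doses only for stocks that clearly exceed their spread and show editor on an immunoblot. Any other stock is reported as not detected above untagged background and gets no potency figure.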